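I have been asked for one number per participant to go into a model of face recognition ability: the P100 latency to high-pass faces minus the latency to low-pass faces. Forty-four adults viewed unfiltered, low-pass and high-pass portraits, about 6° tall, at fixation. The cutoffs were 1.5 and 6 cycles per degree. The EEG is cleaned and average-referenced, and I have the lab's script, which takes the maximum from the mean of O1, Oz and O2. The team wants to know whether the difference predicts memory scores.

The subtraction only makes sense if both latencies belong to a real positive peak. Small, central high-pass faces can drive O1, Oz and O2 negative in the P100 window, probably because fine detail evokes an overlapping early negativity. The script could then return a window boundary or a later rebound, and I would be correlating memory with that. Removing Oz leaves two suspect channels. A collapsed average cannot reassure me either, since two positive conditions can outweigh a negative one.

Here is my order of work.

1. I will plan on PO7 and PO8 for all three face types.
2. Before extraction, I will plot each condition's grand average at Oz, O1, O2, PO7 and PO8, with scalp maps near 100 ms. The reversal is not found everywhere, so these plots decide. A site qualifies by having a positive-going peak in every condition, regardless of effect size.
3. I will set one window, starting at 60 to 140 ms and extending it until every condition's peak has room on both sides. Labs disagree on whether the high-pass P100 is earlier or later, and smaller or larger, so I will expect no particular sign for the difference.
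4. In each participant's condition averages, I will record the amplitude and latency of the highest local maximum at each electrode.
5. I will confirm that each pick precedes the N170, the negative peak at P7 and P8 between 130 and 200 ms. Picks bunched at a boundary mean widening the window for all conditions and repeating. Absent peaks get flagged and checked for reversal.
6. I will analyze both measures with spatial frequency and hemisphere as within-participant factors, and compare the resulting order with the waveforms.

Only then will I compute the difference scores. My handover will warn that lateral sites may retain some overlap, so the score is not a pure measure of processing speed.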